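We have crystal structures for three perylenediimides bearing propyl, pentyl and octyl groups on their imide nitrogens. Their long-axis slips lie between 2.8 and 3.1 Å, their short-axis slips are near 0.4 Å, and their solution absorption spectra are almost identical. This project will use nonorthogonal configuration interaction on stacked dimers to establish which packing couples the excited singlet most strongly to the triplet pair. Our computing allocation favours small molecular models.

**Choice of model.** Our starting models will retain at least ethyl groups. At these slips, side-chain hydrogens can lie over carbons carrying the neighbour's active orbitals and alter the coupling by up to about twofold. Hydrogen and methyl caps both lose those contacts. The change can go either way, so it can reorder the crystals and cannot be scaled away. Matching spectra say nothing about this intermolecular effect.

**Procedure.**

1. We will inspect each intact crystal dimer for side-chain atoms near the partner's π core.
2. We will keep each chain through its contacting atoms, preserving its crystal orientation, both slips and the stacking distance.
3. We will compute ground, excited singlet, triplet, cation and anion monomer states, starting with CASSCF(8,8).
4. We will mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair, since omitting them typically makes the coupling about ten times too small. For both bright and dark excitons, we will evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements of the mixed initial and final states.
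5. For every packing with contacts, we will compare trimmed and full substituents at one affordable level. We will lengthen the cap until the couplings agree, then reuse that model. Agreement between hydrogen and methyl will not count as convergence.

**Reporting.** We will rank two packings only if their difference clearly exceeds the remaining truncation error. Any comparison of rates will use V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation.

**Limits.** Support for ethyl caps is narrow and purely computational, and the contact explanation is inferred from geometry. Step 5 therefore has first claim on our allocation.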